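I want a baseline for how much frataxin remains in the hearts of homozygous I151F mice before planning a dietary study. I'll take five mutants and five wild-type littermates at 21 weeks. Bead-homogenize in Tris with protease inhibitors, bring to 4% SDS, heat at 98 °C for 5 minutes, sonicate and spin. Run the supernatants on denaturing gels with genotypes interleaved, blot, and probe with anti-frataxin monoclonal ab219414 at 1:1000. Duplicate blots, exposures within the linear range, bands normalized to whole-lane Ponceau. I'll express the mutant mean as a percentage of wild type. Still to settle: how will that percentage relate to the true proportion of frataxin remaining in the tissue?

Hot SDS should extract both forms, including any aggregated mutant protein, and linear exposures with Ponceau normalization keep the comparison proportional. Could I151F weaken antibody binding? On a denatured blot, residue 151 would have to lie within the short epitope and contribute to binding. An epitope covers roughly 5–10 of mature frataxin's approximately 130 residues, so that is unlikely, and nothing here points to it. The substitution affects the protein's hydrophobic core, so real loss through impaired folding and maturation is the expected cause of a faint band. The percentage should approximate the true proportion of frataxin remaining in the heart, within ordinary blot and animal-to-animal variation.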